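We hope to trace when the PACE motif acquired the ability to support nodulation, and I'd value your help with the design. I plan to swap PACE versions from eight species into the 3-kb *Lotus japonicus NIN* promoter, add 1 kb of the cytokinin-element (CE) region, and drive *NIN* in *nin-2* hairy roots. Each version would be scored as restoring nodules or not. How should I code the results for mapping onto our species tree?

Fix the cassette before coding anything, because the tree will inherit its errors. With 1 kb of CE, disabling PACE looks as though it abolishes nodules, though only images support this, with no totals behind them. With 5 kb, nodules form even when PACE is mutated. Your present design could turn a consequence of trimming into an evolutionary gain of nodule formation.

Put every version in a cassette with the 5-kb CE region, meaning the 472-bp core plus 2,399 bp upstream and 2,231 bp downstream. Transform them together with intact and mutated *Lotus* PACE controls.

Twenty-one days after adding fluorescent *Mesorhizobium loti*, record total nodules and infected nodules separately, and verify the distinction in sections. Also score root hair infection threads, which all but disappear when PACE is mutated at either length.

Expect even an inactive version to allow nodules in the long cassette, so their presence alone says little about PACE function. Map restoration of infection onto your tree, and report nodule formation as a separate trait.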